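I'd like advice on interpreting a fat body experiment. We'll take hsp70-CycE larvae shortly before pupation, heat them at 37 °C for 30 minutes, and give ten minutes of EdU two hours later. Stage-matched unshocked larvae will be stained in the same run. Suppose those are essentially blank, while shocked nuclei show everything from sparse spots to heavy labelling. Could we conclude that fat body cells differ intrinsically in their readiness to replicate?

Most people would worry about leftover natural S phases, but blank unshocked larvae would dispose of that.

My concern is that you are describing cells after a single, forceful induction. The treatment that drives a response hardest can also disturb the responding cells, leaving a poorer product than a milder one would. Adult lung organoids pushed to mature by both a drug and removal of growth signals show strong markers but can become unhealthy and hard to separate intact, for unknown reasons.

Here the force is 37 °C, and what may suffer is a common starting time. Nuclei released at different moments will look different at two hours even if they were equally ready. You could be crediting the tissue with variation that your water bath introduced.

In salivary glands of larvae about to pupate, 37 °C does delay and scatter entry, probably through uneven recovery from a transcription block. A 30-minute pulse at 35 °C narrows entry to about 20 minutes, caught by dissecting at 70–90 minutes. For fat body this is only a suspicion. Run both temperatures, sample every ten minutes from 60 to 100 and at two hours, and score patterns as well as the labelled fraction. If the spread shrinks at 35 °C, the shock was contributing to it.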